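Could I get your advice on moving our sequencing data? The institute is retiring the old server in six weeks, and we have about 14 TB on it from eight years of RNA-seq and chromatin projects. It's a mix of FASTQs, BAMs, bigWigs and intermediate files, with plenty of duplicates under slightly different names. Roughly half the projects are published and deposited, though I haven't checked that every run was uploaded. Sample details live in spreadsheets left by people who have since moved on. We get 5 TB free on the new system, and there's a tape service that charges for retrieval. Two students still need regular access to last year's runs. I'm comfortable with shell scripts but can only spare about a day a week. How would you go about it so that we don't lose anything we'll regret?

I'd put everything irreplaceable on tape and keep only active work on the new server.

1. In week one, freeze old projects, run checksums to find duplicates, and gather the spreadsheets. Email former colleagues now about unclear samples.
2. In week two, move the students' data and have them test it.
3. In week three, build one manifest linking files, samples, checksums and accessions. Check deposits run by run.
4. In week four, archive unique FASTQs, scripts, metadata and final results by project. Drop intermediates, but keep BAMs lacking FASTQs.
5. In week five, verify checksums and test a restore, leaving week six spare.

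Give unpublished raw data a second copy, such as an embargoed ENA deposit, and keep the manifest online. If time runs short, tape everything unsorted.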